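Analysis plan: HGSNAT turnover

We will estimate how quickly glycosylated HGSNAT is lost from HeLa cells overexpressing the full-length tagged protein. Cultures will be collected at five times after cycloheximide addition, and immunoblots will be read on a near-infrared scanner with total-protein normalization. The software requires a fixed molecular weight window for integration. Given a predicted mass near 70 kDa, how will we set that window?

The window will be set from a comparison of sample preparations. Simply boxing the strongest signal above 70 kDa would select the wrong species. Heated, direct SDS extracts give mainly a band in the upper 70s, probably an aggregate, whereas glycosylated monomer migrates at 62 kDa. Fluorescent detection does not change this.

Before the chase, one harvest will be divided. One portion will be extracted in 2% SDS and heated at 65°C in reducing buffer. The other will undergo six freeze-thaw cycles with protease inhibitors and centrifugation at 100,000 g for 30 minutes at 4°C. Its membranes will be homogenized in Tris-buffered saline containing 1% dodecyl maltoside and inhibitors, rotated overnight at 4°C and centrifuged again. Both fractions will be denatured overnight at room temperature in reducing buffer with 2% SDS.

We will scan equal cell equivalents, including the pellet to reveal unextracted protein. The upper band can persist after gentle handling, so it will be recorded separately. Every chase sample will receive the complete cold procedure, with the window centered on the 62 kDa monomer.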